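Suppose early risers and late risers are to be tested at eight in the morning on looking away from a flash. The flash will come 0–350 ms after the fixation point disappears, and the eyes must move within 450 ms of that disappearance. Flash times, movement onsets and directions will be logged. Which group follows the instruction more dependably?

Let t be movement onset minus flash onset. In urgent human tasks, accuracy p(t) begins at chance, falls below it near 100 ms as the flash captures gaze, then climbs to a plateau. If a group's times have density f(t), then

mean accuracy = ∫ p(t) f(t) dt.

Changing f alone therefore changes the score. To isolate p, plot correct / (correct + errors) against t in sliding 20 ms bins per group. Since labs' curves disagree, locate each plateau yourself. If none appears, try a longer deadline, sampling beyond 300 ms. Judge dependability by plateau height.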